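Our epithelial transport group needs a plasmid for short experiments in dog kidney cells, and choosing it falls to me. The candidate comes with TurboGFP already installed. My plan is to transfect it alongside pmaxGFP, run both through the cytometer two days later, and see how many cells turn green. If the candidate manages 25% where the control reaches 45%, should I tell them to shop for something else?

Those wells would differ in fluorescent protein as well as backbone. In transiently transfected human and mouse cells such as 293T and B16, TurboGFP reads dimmer than the kit GFP and gives fewer positives, even from the same vector. I can't carry the size of that gap over to dog cells, but I have no grounds for treating the proteins as interchangeable either.

What would my 25% count? Only cells bright enough to clear autofluorescence. A cell that took up DNA and glows faintly goes down as negative, so I could reject a perfectly good plasmid.

I need one extra construct: the candidate with the exact pmaxGFP reporter insert in place of TurboGFP. I'll transfect that, original pmaxGFP and a nonfluorescent plasmid on the same day under the same conditions. At 48 hours I'll gate intact cells, set the cutoff on the nonfluorescent well, and record percent positive and the mean intensity of positives.

I'll tell the group to hold off ordering, start the swap this week, and base my recommendation on the rebuilt candidate.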